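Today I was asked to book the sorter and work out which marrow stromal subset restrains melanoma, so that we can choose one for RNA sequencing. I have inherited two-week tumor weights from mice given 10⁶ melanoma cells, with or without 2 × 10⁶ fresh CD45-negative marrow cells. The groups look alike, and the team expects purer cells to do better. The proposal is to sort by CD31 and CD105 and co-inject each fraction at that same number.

I cannot rank fractions sensibly until I have a dose at which suppression shows. Those weights come from a twofold excess of stroma, where the effect can vanish. Matching the tumor number may give only a hint, while a tenth of it can give clear inhibition. If I carry the old dose forward, I could discard an active subset and sequence the wrong one.

So the sorter waits while I lower the dose of unsorted cells. I will hold melanoma at 10⁶ and set 10⁵ stromal cells against none, with about twelve mice per arm and weights at two weeks. Since this behavior is not consistent across laboratories, I will also include 10⁶ and 2 × 10⁶ to see whether it holds for us.

Once a working dose repeats independently, I will sort and test the fractions at that dose beside unsorted stroma. I would expect activity in CD31-negative cells, particularly those also lacking CD105, but our own tumor weights will decide what gets sequenced.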